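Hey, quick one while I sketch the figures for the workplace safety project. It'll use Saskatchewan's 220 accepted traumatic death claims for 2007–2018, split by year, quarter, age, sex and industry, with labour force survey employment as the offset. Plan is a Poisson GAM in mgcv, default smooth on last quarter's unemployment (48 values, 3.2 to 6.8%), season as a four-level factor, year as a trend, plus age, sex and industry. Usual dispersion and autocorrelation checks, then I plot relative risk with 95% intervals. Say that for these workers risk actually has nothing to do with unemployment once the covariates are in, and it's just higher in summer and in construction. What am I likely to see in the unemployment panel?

The main thing to weigh is whether the spline could invent a shape. You have about 4.6 deaths per quarter, so each quarterly rate carries roughly 47% Poisson noise, and the default smooth has up to nine degrees of freedom with which to chase it. However, nine is only a ceiling. The penalty removes curvature that doesn't improve the fit enough, and with no real effect it usually leaves a straight line or something close. The default criterion, UBRE for a Poisson model, undersmooths in a minority of datasets, and method = "REML" makes that less common. A convincing hump would be an unlucky result.

The other consideration is overlap between unemployment and your year and season terms. If unemployment has a standard deviation of roughly one percentage point, 220 deaths give a standard error near 0.07 for the log rate slope per point. If year and season explain half its variance, that rises to about 0.10. This costs precision, but the summer and construction effects have their own terms and shouldn't leak into the curve. The ends of your range lie about 1.8 points from the middle, so a chance tilt of 10 to 20% there would be ordinary, against 95% uncertainty of roughly a factor of 1.3 to 1.4.

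I would sketch a nearly flat or gently tilted line around a relative risk of 1, with effective degrees of freedom near 1, an unremarkable P value and a band that includes 1 throughout. The band will be widest near 3.2% and 6.8%, at roughly 0.7 to 1.4 if the line is level. It may pinch into a bow tie near mean unemployment, which simply reflects how the smooth is centred. The panel would read as no evidence of an association, with modest effects still compatible with the data.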